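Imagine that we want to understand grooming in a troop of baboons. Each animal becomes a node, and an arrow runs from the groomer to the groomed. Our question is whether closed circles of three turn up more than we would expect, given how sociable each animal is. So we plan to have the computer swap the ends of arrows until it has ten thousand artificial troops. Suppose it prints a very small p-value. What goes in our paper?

Run that randomization four times with different seeds, and test both the number of circles and their concentration, their share of all connected trios. Why bother? In a bacterial gene regulation network, runs this large can give wildly different p-values for one pattern. For baboons, we assume nothing either way, and compare. And remember that a share can shrink while a number grows, so those two tests ask different questions. What goes in our paper, then, is the smallest and largest p-value across our four runs, stated once for count and once for concentration.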